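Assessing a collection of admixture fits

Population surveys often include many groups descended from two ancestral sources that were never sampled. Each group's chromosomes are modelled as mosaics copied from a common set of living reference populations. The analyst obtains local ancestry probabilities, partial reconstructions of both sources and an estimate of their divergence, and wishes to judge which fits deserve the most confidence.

The sources are known only through living references. Unless those references relate differently to them, even large source Fst offers little resolution, and across populations it may show no trend with expected accuracy. Compare fits by Rst instead. For each panel, take its Fst to each source, square the difference, and divide by the mean of the two values. Then average across panels. Low scores flag potentially overconfident fits. The link with accuracy is modest, the evidence is limited and no threshold is established, so verify low scorers with an independent dating method.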